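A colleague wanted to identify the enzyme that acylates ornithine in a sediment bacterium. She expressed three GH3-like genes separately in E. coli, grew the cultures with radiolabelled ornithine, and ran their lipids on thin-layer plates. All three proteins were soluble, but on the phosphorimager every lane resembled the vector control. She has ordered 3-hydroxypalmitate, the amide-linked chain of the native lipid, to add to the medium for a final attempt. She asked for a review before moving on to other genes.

These plates do not exclude any of the genes. Adenylating enzymes can be active in supplemented lysate while making nothing detectable in growing E. coli, whichever detector is used. A shortage of free fatty acid is a possible cause, and supplementing the medium may fail because uptake converts the acid to acyl-CoA.

Her choice of acid adds a second risk. The hydroxy acid found in the finished lipid can give a much fainter product than a non-hydroxylated one. She should keep her readout and move the reaction into lysate, with both acids.

1. Make cell-free extracts of the three strains and the vector control at about 1.5 mg/mL protein.
2. For each reaction, dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100. Prepare palmitate and 3-hydroxypalmitate separately, resuspend in Tris buffer, and sonicate for 20 minutes.
3. Add 100 µL of extract and bring to 200 µL, with final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 35 µM radiolabelled ornithine.
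4. After 30–60 minutes at 30°C, add 500 µL methanol and 250 µL chloroform. Finish a Bligh–Dyer extraction and run the organic phase on plates.
5. Look for spots that the vector control lacks and that fade sharply when ATP, magnesium or fatty acid is left out. The hydroxy acid may also yield diacylated lipid, apparently through host enzymes.
6. Identify products by LC-MS of pooled unlabelled reactions, trying 1 mM ornithine as an untested starting level. N-palmitoyl ornithine gives [M−H]⁻ 369.312.

Experience with these conditions is limited and homologues may differ, so she should vary chain length and amino acid for any hit. Deleting the gene in the sediment bacterium, if feasible, would test its native role.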